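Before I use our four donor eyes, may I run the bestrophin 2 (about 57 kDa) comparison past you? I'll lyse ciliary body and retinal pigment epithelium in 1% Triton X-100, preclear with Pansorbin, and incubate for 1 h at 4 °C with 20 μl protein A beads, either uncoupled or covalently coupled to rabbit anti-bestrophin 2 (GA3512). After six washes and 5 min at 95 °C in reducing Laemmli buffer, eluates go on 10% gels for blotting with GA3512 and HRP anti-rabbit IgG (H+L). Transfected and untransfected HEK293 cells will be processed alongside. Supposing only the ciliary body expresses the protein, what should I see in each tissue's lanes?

I'll follow the bestrophin 2 first. It is a membrane protein, so some could stay in the Triton pellet or aggregate at 95 °C. That could weaken the band, but Triton is a reasonable choice, and the transfected cells should reveal a severe loss.

Next I ask what else comes off the beads. They probably carry micrograms of rabbit IgG, against perhaps nanograms of captured target. Covalent coupling helps, but it doesn't anchor every chain. Heating in reducing Laemmli buffer breaks the interchain disulfides and frees any heavy or light chain that isn't itself crosslinked. The anti-rabbit H+L secondary then detects these directly. Even roughly 1% leakage could rival the target, and the broad heavy-chain band at 50 to 55 kDa will be hard to separate from 57 kDa on a 10% gel.

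Would the controls tell me? Uncoupled beads carry no rabbit IgG, so their clean lanes would make the heavy chain look like specific precipitation. The untransfected HEK293 sample on antibody beads is the informative one, because it should show the same false band.

So I expect a band around 50 to 57 kDa in the antibody-bead lanes of both tissues, probably with light chain near 25 kDa, and essentially blank uncoupled lanes. Ciliary body will also contain real bestrophin 2, perhaps visible as a thicker band or an upper shoulder, but the pigment epithelium will probably look positive too. Before using the eyes, I would test antibody beads without lysate alongside the HEK293 pair, eluting at low pH and removing the beads before adding reductant. I would detect with directly labelled GA3512 or a secondary specific for native IgG. Once the negative lanes are clean, the 57 kDa band should appear only in the ciliary body's antibody-bead lane.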